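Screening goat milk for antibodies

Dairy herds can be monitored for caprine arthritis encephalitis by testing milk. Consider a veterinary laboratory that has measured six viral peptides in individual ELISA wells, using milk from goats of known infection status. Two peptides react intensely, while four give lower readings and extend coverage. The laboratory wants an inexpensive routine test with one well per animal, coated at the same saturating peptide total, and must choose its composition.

Begin with the two intense peptides, each at half the total, and make every addition earn its place. Signals seldom add together. A shared coating typically yields less than the sample's best peptide alone, even with surplus antigen, probably because fewer antibodies can bridge identical neighbors. Strong responses usually survive, whereas reliance on moderate ones may cost twenty percentage points of sensitivity or more.

Assay the same milks on individual peptides and candidate coatings with one conjugate and substrate, including low and single-peptide responders. Subtract each milk's no-peptide background, and establish every coating's cutoff from uninfected goats. Retention is the mixed reading divided by the highest individual reading, and it should be estimated separately for low responders. Animals are at risk of being missed when their best reading is below the coating's cutoff divided by typical retention.

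Accept another peptide only if detections increase overall at matched specificity. These expectations come from serum, and even pairs behave inconsistently across laboratories. Verify the final coating on milk from other goats against separate wells and the best single peptide.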